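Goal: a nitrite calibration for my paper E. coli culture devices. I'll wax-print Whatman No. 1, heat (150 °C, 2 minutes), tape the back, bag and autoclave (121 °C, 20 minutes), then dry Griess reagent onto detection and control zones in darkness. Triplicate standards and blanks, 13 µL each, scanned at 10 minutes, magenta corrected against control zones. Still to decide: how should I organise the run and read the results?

Cellulose tolerates 121 °C for 20 minutes well, and the Griess reagent goes on afterwards. Any small change in wicking is shared by standards and culture devices, so the calibration absorbs it.

Use one batch of dry devices. Prepare nitrite standards in culture medium, starting with roughly 0, 10, 25, 50, 100, 250 and 500 µM. Randomise the order and stagger the 13 µL additions so that each is scanned at 10 minutes with fixed settings. Subtract control-zone magenta, then plot triplicate means and standard deviations against concentration. Set the detection limit at three blank standard deviations divided by the slope. Read unknowns from the linear range, diluting any above it.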